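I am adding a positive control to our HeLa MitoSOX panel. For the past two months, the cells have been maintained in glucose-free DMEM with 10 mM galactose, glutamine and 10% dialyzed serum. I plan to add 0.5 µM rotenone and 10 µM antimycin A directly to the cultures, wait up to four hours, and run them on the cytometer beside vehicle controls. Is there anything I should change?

Go ahead and add the inhibitors to the existing medium. A medium change becomes useful when glycolytic cancer cells have glucose available during several hours of treatment, because their MitoSOX signal can then stay near baseline despite high doses. Your cultures have no glucose to withdraw. They grow on galactose with dialyzed serum and rely heavily on respiration.

Dose the wells as planned and match the solvent in the controls. Blocking respiration can quickly exhaust ATP in galactose-grown cells, so collect some wells early, for example at 30 minutes, one hour and two hours. Load with 5 µM MitoSOX for 30 minutes in your usual base medium, wash, and acquire without delay. Exclude dead cells with a viability dye that your instrument can separate from MitoSOX.

Responses to these inhibitors vary among laboratories, so confirm on this first run that the live-cell median clearly exceeds the vehicle value. Use the earliest time at which it does for your routine control.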